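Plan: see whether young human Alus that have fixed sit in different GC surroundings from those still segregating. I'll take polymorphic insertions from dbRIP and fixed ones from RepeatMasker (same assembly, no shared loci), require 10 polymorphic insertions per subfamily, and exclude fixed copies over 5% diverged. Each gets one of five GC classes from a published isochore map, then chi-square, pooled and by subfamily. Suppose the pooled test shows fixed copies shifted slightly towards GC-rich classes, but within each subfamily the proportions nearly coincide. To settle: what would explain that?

The explanation is subfamily composition. The fixed and polymorphic sets contain different mixtures of subfamilies, and those contributing more of the fixed copies lie in slightly more GC-rich surroundings. Pooling turns this difference between subfamilies into an apparent effect of fixation.

If the two sets have nearly the same GC proportions within every subfamily, their pooled proportions can differ appreciably only through the weights given to those subfamilies. Age is a plausible link, since older subfamilies have more of their copies fixed, and older Alus tend to occupy GC-richer DNA. The 5% divergence limit still admits a considerable range of ages. With thousands of fixed copies, even a slight shift may reach significance.

Could the choice of isochore map be responsible? Another map would reclassify some loci, but the same boundaries apply to both sets and were drawn without regard to fixation. Misclassification could blur a weak difference, yet this map resolves the pooled shift, and that shift disappears on grouping the very same assignments by subfamily. Boundary placement does not account for that. The agreement is also in the proportions themselves, so it is more than a loss of power in smaller samples.

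Report the comparison stratified by subfamily, using a generalized Cochran–Mantel–Haenszel test, and reweight the fixed copies to the polymorphic subfamily mixture, which should largely remove the shift. Within young subfamilies, these data give no sign that fixation depends on GC surroundings.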